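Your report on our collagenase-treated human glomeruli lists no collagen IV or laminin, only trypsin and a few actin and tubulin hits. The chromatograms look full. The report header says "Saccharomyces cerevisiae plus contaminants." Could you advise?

The header indicates that the data were searched against yeast instead of human. That would explain the result: yeast has no collagen IV or laminin, actin and tubulin are conserved enough to match, and trypsin is on the contaminant list. The existing raw files need a new search, and you shouldn't need to send more sample.

I would use these settings:

- Search the reviewed human UniProt proteome plus contaminants and your collagenase, with a 1% false discovery rate.
- Use trypsin with two missed cleavages, adding a semi-specific pass if you want peptides with one end cut by collagenase.
- Set carbamidomethyl cysteine as fixed if you used iodoacetamide, with methionine oxidation and proline hydroxylation as variable.

Laminin-521, nidogen, agrin and collagen IV α3, α4 and α5 should then be prominent. Expect modest collagen IV coverage, mostly from the NC1 domains, because collagenase destroys the triple helix. Check that human collagens aren't being flagged as contaminants and filtered out.

If identifications remain poor, inspect the spectra for polymer peaks 44 Da apart, which can also fill a chromatogram. If only collagen IV is missing, check whether the collagenase supernatant was discarded, since it holds the released NC1 domains.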